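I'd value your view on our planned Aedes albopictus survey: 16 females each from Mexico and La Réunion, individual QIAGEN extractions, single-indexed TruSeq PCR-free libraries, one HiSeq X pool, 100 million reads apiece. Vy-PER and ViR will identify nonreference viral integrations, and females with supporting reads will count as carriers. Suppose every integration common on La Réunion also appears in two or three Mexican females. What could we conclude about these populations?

You couldn't conclude that the populations share those integrations, because index hopping could produce that pattern even if Mexico had none of them.

Could the calls be alignment artefacts? Some might be in such a repetitive genome, but mismapping wouldn't readily explain why every common Réunion integration has a faint Mexican echo. That looks more like real reads assigned to the wrong mosquito. PCR-free libraries on the HiSeq X can swap indexes at roughly 1 to 2%, and single indexing leaves the swaps invisible. At roughly tenfold coverage, a common integration might yield 100 to 200 supporting reads across the Réunion females. A few would hop, about half into Mexican samples, and each could create a carrier under your rule. That is close to the scale you describe.

True carriers should have several independent reads, ideally at both junctions, whereas false ones will mostly have one. I'd use unique dual indexes or separate lanes, and confirm Mexican carriers by junction PCR on the original DNA before inferring shared ancestry or gene flow.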